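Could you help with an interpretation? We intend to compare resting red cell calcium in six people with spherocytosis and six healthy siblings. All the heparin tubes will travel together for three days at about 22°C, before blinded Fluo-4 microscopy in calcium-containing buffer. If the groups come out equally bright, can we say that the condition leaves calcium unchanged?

Think about what the cells do for those three days. Anything alive keeps working on its surroundings, so the starting conditions don't last. Medicago roots, given a chitin fragment to test their sensitivity, digest it within minutes and so seem less responsive than they are.

What your cells consume is glucose. Their ATP falls, probably impairing calcium export, and the signal can rise in both groups, perhaps burying a real difference. Sharing a box doesn't guarantee equal drift, and the most fragile patient cells may burst and never be counted. Equal brightness would be inconclusive.

Switch to citrate-phosphate-dextrose-adenine (CPDA) at 4°C. Although this binds plasma calcium and slows the pumps, it saves fuel and membranes, which apparently matters more. Chill promptly, avoid freezing, and measure haemolysis on arrival. The evidence is thin and varies among labs, so run both groups fresh and at 24, 48 and 72 hours. Divide by each donor's fresh reading, and allow only delays with drift well below the difference you hope to detect.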